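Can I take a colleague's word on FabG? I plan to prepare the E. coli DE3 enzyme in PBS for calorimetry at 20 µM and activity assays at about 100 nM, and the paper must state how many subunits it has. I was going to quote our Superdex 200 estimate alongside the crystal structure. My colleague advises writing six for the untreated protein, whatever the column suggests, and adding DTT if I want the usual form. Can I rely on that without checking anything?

Your colleague is right about the chemistry, but you still need to measure your own sample. Unreduced DE3 FabG is mostly hexamer, even though it leaves Superdex 200 where the crystal's tetramer should. The hexamer relies on a disulfide between chains that requires Cys167. DTT does remove it, as does using the K12 version with Arg167. What you get instead is a dimer–tetramer equilibrium that shifts with concentration, so you cannot assume one "usual form" at both 20 µM and 100 nM.

Start by reading your construct's sequence for cysteines, especially position 167. Run 10 µg on SDS-PAGE with and without β-mercaptoethanol. A higher band that vanishes on reduction points to linked chains and tells you to make the native measurements both with and without DTT.

Next, use native mass spectrometry across 0.15–40 µM and mass photometry near 100 nM, which between them cover your two assays. Divide each mass by that of your chain. Photometry misses anything under about 40 kDa, including free FabG monomer. Multi-angle light scattering is no substitute, since it averages whatever elutes together.

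Repeat the readings one minute, 30 minutes and a night after dilution. Expect the unreduced hexamer to persist, although steady proportions alone do not demonstrate a disulfide. If you add small-angle X-ray scattering, fit the entire curve as a mixture that allows hexamers. Forward scattering alone also suggests roughly four chains, and even mixture fits can overlook a species.

Whether the hexamer occurs in cells is unproven, as the bond may form during purification. Before describing it as native, you would need to repurify with free thiols blocked at lysis.

For your paper, list each species with its variant, redox state, buffer and concentration. Call the column value an apparent mass, and take the stoichiometry for each assay from the direct measurements.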